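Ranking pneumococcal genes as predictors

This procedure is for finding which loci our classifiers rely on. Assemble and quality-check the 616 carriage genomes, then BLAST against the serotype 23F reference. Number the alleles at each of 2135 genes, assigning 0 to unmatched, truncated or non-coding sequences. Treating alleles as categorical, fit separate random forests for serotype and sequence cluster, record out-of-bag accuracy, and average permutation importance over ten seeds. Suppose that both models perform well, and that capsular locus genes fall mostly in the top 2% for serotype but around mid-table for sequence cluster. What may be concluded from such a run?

Permutation importance responds to how much accuracy a forest loses when one gene's labels are shuffled. Here those labels include 0, which pools absent, divergent and broken genes, so you might worry that failed matches to 23F create the capsular signal. However, absence and divergence at this locus are largely the real differences between serotypes. Assembly failures would have to be common and track serotype independently of those differences, which is unlikely after quality checks. Random failures would mostly weaken importance, and both forests receive the same zeros. If capsular genes carried no serotype information, shuffling them would cost almost nothing.

Redundancy can also hide a signal. Many genes mark lineage, so an informative capsular gene can rank modestly because others substitute for it. That limits the biological interpretation, but the ranking still describes what these forests use.

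You may conclude that, in this collection and with this coding, the serotype classifier relies strongly on capsular genes, while the sequence cluster classifier gives them no special priority. This fits capsule genes determining serotype and lineage being recorded across the genome. It does not show that capsule is independent of lineage, or that every highly ranked gene is causal.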